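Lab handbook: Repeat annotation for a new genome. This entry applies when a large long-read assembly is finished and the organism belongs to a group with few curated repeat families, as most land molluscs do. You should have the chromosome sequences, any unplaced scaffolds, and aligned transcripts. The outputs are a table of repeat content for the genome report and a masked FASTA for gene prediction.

Most people first run RepeatModeler and RepeatMasker and accept any believable total. However, the former targets interspersed elements and the latter's tandem search favors short units, so most tandem sequence can go uncounted. Steps 2 to 5 matter most.

1. Run RepeatModeler with LTR discovery, add your clade's curated Dfam families, and run RepeatMasker. This locates the interspersed repeats.

2. Hardmask those repeats in a working copy, so they are not counted again.

3. Run standalone Tandem Repeats Finder on the copy, in parallel by scaffold, with `2 7 7 80 10 50 500 -d -h -l 10`. It needs no library. Because units may be longer, try a maximum period of 2000 instead of 500 on one chromosome, and adopt it if coverage rises appreciably.

4. Convert hits to zero-based BED and merge them, since one array can appear at several periods. Divide the length of their union with RepeatMasker's intervals by assembly length. Give the added tandem bases their own row.

5. Apply the union to the original assembly with `bedtools maskfasta -soft`, so the gene predictor receives the full mask.

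6. Run an independent pipeline such as HiTE and report class ranges, because shares can differ even when totals agree. Mark best-guess TEclass labels as provisional, since they can inflate a class.

7. Examine unmasked sequence with self dot plots to catch leftover periodicity. Plot tandem and interspersed density separately, since arrays can exceed 100 kb, especially near chromosome ends.

8. Summarize unplaced scaffolds separately, as they may be mostly repeats. Check the taxonomy of long, nearly repeat-free ones before counting them, because they may be bacterial.

9. Confirm that the added mask largely spares transcript-supported coding exons, because its effect on prediction accuracy is unmeasured.

The gain can reach roughly a quarter of an assembly, but evidence is thin, so measure your own. Tandem-poor genomes and short-read assemblies may gain little.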